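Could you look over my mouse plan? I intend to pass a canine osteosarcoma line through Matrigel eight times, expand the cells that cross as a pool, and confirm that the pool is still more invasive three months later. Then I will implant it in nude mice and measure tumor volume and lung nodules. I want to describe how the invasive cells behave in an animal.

Add a measurement of which cells grow. A pool can stay invasive for months while retaining many cells genetically like its parent, and these can produce nearly all its tumors, possibly because the enriched cells form tumors poorly. Volumes and nodule counts would not reveal whether your pool does this.

Before implanting, find a marker separating the two populations, such as DNA content if their ploidy differs. Measure their shares in the injected batch, then in each tumor and lung nodule. Credit each lesion only to the populations you recover from it.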